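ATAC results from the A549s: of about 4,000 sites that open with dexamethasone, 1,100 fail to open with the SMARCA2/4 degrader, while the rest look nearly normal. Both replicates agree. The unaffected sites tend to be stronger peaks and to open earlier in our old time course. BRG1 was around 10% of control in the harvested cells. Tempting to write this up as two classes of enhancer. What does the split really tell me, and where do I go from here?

The split shows that sites differ in sensitivity to partial depletion, which doesn't yet establish two classes. The remaining 10% of BRG1 may suffice at strong, fast sites. If degrader and dexamethasone went in together, those sites may also have opened before BRG1 fell.

First, plot the degrader effect against peak strength and opening time. A smooth trend would favor one continuum.

Then pretreat until depletion plateaus, blot BRG1 and BRM when dexamethasone goes in, and repeat ATAC across a degrader titration. Include an arm adding an ATPase inhibitor, such as 1 µM BRM014, an hour before hormone.

If resistant sites progressively drop out, report graded dependence. If they still open while strength-matched sites fail, two classes become defensible, and GR occupancy is the next thing to compare.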